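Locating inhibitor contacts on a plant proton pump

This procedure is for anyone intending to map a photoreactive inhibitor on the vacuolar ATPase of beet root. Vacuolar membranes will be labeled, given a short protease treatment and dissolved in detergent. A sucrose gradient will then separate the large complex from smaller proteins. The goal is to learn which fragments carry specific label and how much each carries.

Each band's signal is produced in stages: light fixes the probe to protein, protease divides that protein, and centrifugation sorts the pieces according to what they remain attached to. A labeled piece that detaches can thus be absent from the peak. This happens with rabbit muscle RyR1, which sediments normally after nicking while most of one heavily labeled fragment stays higher. That is a reason to check the beet complex.

1. Label matched samples with and without excess unlabeled inhibitor. Their difference distinguishes specific labeling from background.
2. Put aside undigested material and some of each solubilized digest. The former gives the starting label, and the latter is your reference for gradient losses. A digest of separately purified enzyme is no substitute, because different conditions can change its bands.
3. Spin the remainder and store every fraction and the pellet. A peak in the expected place does not show that the complex is whole.
4. Load the same proportion of input, peak, pooled other fractions and pellet on one gel, with the competitor samples alongside. This is the decisive comparison, because it shows whether the peak represents what you applied.
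5. Find any depleted, competable band in the individual fractions. Identify it by N-terminal sequencing, since another protein might also bind the inhibitor.
6. Measure fragments where you find them. Subtracting the label-to-stain ratio with competitor from that without gives a usable measure of specific labeling per unit protein.
7. For shares of label, start by trying a sum of each fragment's competable signal across fractions. Keep detection linear, divide by the proportion loaded, and compare the total with undigested material to reveal missing signal.
8. Restrict later runs to the peak only if it holds essentially all the competable input signal of every target fragment. Otherwise, build the map from the full gradient.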